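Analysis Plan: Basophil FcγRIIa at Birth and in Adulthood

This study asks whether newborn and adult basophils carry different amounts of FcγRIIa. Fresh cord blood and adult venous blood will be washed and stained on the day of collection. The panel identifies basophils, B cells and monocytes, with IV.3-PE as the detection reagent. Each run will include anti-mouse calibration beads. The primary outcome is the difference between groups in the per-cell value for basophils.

Only tubes pre-blocked for FcγRIIb will contribute to this outcome. At saturation IV.3 also recognizes FcγRIIb, which is plentiful on basophils, so an unblocked group difference could reflect either receptor. Fc block and background correction cannot separate them, and weaker staining would undercount FcγRIIa.

All samples, chilled on ice with azide, will receive validated Fc block followed by unlabeled aglycosylated 2B6 (N297Q, 10 µg/mL, about 15 minutes). The panel will follow without a wash for about 20 minutes, and cells will then be washed cold. Cells and beads will share one IV.3 concentration, confirmed to saturate both.

Each run's log-log bead fit will convert sample and fluorescence-minus-one signals before subtraction. Groups will be compared in antibody-binding sites per cell.

Because findings elsewhere are inconsistent, the operator will verify the effect in paired unblocked aliquots. Acceptance requires that 2B6 bring B cells near background without appreciably changing monocytes, and residual B-cell staining will prompt upward titration. The paired basophil difference will estimate the bias avoided.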